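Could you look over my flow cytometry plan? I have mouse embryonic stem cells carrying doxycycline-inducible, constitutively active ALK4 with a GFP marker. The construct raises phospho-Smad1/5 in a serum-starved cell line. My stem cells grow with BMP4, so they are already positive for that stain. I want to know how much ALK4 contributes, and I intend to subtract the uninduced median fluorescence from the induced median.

Measure induction both with and without BMP4, and add cells supplied with extra type II receptor. Your subtraction merges two effects:

Net change = direct ALK4 output − endogenous BMP signal lost.

Starved cells have almost nothing to lose. Your stem cells do, so their fluorescence could fall.

1. List what the pathways share. ALK4 and BMP receptors both use ACVR2A and ACVR2B, which remain at native levels while ALK4 accumulates.

2. Predict each term separately. ALK4 prefers Smad2/3, which may keep it from phosphorylating Smad1/5. If it also ties up scarce type II receptors, expect a net decrease.

3. Look for loss with BMP4 and gain after briefly withdrawing it. Gate by GFP level, and mix parental cells into each tube to distinguish suppression from failed staining. Knock down BMPR1A as a reference for loss.

4. Run the key test by adding ACVR2A, both with ALK4 and alone. Recovery, possibly above normal, supports competition for the partner if ACVR2A alone does little. This remains an inference, because extra partner might simply strengthen ALK4 itself.

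5. Deplete Smad2/3 with and without induction. A rise that requires both depletion and ALK4 suggests substrate competition. Use knockdown or protein nulls, since missense proteins may still compete.

6. Repeat that combination with the endogenous BMP type I receptors knocked down. Persistent signal supports direct phosphorylation by ALK4.

7. Examine cells lacking native ALK4 before claiming that it normally restrains BMP signaling. Overexpression cannot establish that.

The evidence for this kind of suppression is limited and qualitative, so check it across a doxycycline series. It is less likely with weak induction or plentiful partner, and gain may dominate if Smad2/3 is scarce. Reassess the balance if you differentiate the cells.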